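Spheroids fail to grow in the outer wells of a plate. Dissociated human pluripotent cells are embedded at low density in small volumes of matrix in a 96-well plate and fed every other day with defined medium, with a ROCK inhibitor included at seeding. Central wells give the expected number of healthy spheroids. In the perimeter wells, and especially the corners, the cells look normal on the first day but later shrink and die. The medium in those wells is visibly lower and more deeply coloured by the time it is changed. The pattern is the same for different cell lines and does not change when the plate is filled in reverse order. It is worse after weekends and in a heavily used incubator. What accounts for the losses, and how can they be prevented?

The losses are caused by evaporation from the outer wells. As water leaves, salts and other solutes concentrate, and the rising osmolality shrinks and kills the cells. The lower, darker medium is the giveaway, and corners, long feeding gaps and frequent door openings all make it worse.

The most reliable fix is to use only the inner 60 wells and fill the perimeter with 200 to 300 µL of sterile water or PBS, topping it up as needed. Give the cultures about 200 µL of medium so that any loss matters less, and feed just before the weekend. Keep the incubator's water pan full and place the plate away from the door, preferably in a quieter incubator. Small gels also dry quickly while setting, so fill the perimeter first and add medium promptly.

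If all 96 wells are needed, use a plate with a fillable moat, or keep it in a loosely covered box with a dish of sterile water. A gas-permeable seal designed to limit water loss is another option.

To confirm the fix, leave a medium-only plate over a weekend and compare corner and central volumes, aiming for less than about 5% loss. If the central wells also lose much volume, have the incubator's humidity and door seal checked.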